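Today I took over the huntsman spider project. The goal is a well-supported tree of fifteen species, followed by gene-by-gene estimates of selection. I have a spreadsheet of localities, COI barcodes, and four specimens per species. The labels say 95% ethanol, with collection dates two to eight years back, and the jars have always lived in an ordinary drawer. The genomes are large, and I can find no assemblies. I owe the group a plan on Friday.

Coding datasets are typically made by copying messenger RNA into cDNA, reading fragments and joining their overlaps. That means I don't need intact molecules, and ethanol dehydration has probably slowed the damage. Writing off the drawer could cost me field seasons, or leave me picking exons out of mostly noncoding reads.

So Friday's proposal is RNA from existing specimens, aiming at a few thousand shared orthologs and close to 90% of BUSCOs. That percentage may include partial genes, which I'll tally separately.

One animal per species stays as a voucher. For the pilot I'll sacrifice an eight-year-old sample and two newer ones, blotting them and grinding the whole bodies over liquid nitrogen. Huntsmen are big, so the standard 900 µl of TRIzol and 8 µl of glycogen will need scaling up. Pico chip size profiles will decide which extracts proceed to low-input cDNA amplification and Nextera XT. I'll select 500–700 bp, sequence 250 bp from each end, assemble, and filter out prey and microbes before calling orthologs. DNA remains my fallback wherever the spares fail too.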